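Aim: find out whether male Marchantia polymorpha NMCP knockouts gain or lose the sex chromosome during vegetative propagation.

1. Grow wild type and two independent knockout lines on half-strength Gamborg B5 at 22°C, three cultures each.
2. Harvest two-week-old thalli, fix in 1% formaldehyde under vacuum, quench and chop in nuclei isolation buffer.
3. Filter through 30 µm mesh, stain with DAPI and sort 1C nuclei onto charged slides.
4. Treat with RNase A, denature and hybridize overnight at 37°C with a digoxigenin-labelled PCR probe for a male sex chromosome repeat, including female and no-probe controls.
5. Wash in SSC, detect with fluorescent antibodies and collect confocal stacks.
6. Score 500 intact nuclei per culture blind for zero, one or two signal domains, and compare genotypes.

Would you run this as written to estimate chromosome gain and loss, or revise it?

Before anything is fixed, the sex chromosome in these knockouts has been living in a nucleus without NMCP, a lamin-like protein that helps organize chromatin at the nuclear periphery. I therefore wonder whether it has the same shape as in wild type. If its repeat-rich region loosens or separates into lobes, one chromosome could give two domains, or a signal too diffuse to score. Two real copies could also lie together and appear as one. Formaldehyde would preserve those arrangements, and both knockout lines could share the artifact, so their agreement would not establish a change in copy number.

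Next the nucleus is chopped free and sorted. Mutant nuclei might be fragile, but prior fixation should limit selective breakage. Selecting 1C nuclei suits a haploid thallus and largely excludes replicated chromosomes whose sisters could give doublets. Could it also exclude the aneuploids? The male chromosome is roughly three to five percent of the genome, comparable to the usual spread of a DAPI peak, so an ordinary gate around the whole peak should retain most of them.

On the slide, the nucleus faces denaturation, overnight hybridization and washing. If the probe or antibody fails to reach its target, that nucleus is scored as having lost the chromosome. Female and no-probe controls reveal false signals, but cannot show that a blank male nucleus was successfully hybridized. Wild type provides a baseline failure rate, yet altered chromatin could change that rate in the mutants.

Which step could hide the target in mutants alone? Crosslinking with 1% formaldehyde is a candidate, but reasoning only makes that a possibility. It has been found experimentally in these knockouts that routine fixation can abolish this repeat's signal while wild type stains normally, and that about 0.1% recovers it. The evidence is qualitative and the mechanism unknown, but the plan risks reporting wholesale loss of a chromosome that is still there.

The smallest check is to split one harvest of each line between 1% and 0.1%, then count intact nuclei with signal. If mutant signal returns at 0.1%, fixation caused the blanks. If detection is high at both, masking is not a problem in these lines. If both stay blank while wild type works, loss is possible but unproven.

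I would fix every genotype in 0.1% formaldehyde, using 125 µL of 16% stock in 20 mL, with that split on the first harvest. Because remaining blanks and lobed signals could still mislead, I would confirm apparent losses or gains on chromosome spreads fixed in 3:1 ethanol and acetic acid.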